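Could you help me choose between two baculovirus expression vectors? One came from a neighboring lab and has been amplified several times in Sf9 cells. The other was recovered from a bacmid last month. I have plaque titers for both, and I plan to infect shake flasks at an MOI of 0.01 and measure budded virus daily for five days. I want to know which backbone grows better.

Run both at MOIs of 0.001, 0.01 and 0.1 in triplicate, with 0.001 as your primary comparison. Passaged stocks can carry defective interfering particles that plaque assays miss, and even 0.01 may allow enough coinfection to suppress growth. Confirm that every flask becomes infected, then compare log titers before the plateau. A gap at every dose supports a backbone difference. A deficit confined to higher doses probably belongs to the stock, so retest a plaque-purified preparation at 0.001 and 0.1. Thresholds vary, so check that 0.001 is low enough by overlaying each vector's curves and looking for flattening.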